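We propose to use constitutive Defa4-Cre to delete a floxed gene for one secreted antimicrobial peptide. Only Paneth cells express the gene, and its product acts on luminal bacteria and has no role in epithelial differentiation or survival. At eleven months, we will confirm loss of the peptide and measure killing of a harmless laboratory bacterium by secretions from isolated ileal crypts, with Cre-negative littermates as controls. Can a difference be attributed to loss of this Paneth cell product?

Yes. To see why, follow the path from recombination to the measurement.

1. A deletion directly affects a lineage when two conditions are met. It must reach those cells or their precursors, and the lineage must use the gene.

2. The driver governs only the first condition. This matters when Defa4-Cre deletes Atoh1, which neighboring secretory lineages also require. In that cross, Paneth cell loss extends with age to all small intestinal secretory cells, while colonic specification stays intact. Results from those animals must be interpreted according to the lineages present at the endpoint.

3. The present experiment also has that driver and old mice, but the second condition holds only for Paneth cells. A goblet, enteroendocrine or tuft cell carrying the deletion would lose a gene that it neither expresses nor needs. Even if entire crypts became mutant, the direct defect would still be the absence of one Paneth cell peptide.

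4. The ordinary littermate comparison therefore answers the question. Confirm loss of the peptide as planned, collect secretions from equal numbers of crypts under the same stimulation, and incubate them with equal bacterial inocula. Include a control containing the stimulation buffer without crypts.

5. If that control yields B colonies and a secretion sample yields S, the surviving fraction is S/B. Killing, expressed as a log reduction, is K = log10(B/S).

6. Average the technical replicates to obtain one K for each mouse, since genotype belongs to the animal. The effect of the deletion is the mean K of controls minus the mean K of mutants. Calculate its confidence interval from the variation among mice.

Go ahead at eleven months, and report a reduction in killing as a consequence of losing this Paneth cell peptide.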